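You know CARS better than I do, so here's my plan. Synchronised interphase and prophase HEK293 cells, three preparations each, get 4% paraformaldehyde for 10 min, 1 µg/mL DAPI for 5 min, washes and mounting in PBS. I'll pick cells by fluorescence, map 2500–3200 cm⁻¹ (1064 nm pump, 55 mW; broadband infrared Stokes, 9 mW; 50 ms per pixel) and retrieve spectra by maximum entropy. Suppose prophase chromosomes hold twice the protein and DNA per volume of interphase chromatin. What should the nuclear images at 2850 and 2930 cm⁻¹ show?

Let's ask what else changes when chromatin condenses. DAPI concentrates with the DNA, so its contribution wouldn't cancel between stages. But it has no aliphatic CH groups, and even one dye per ten base pairs adds few CH bonds beside those of DNA and histones. Its aromatic stretches lie above 3000 cm⁻¹. Any multiphoton-excited fluorescence is blue, whereas our two bands emerge near 816 and 811 nm, so we can dismiss both contributions.

Next, we check the reference. Raw CARS mixes resonant and nonresonant signals, but maximum entropy retrieval gives us something roughly linear in concentration, relative to the nonresonant background. That background changes somewhat in denser chromatin. It would have to nearly double to erase our contrast, which is implausible when both regions are mostly water.

So at 2930 cm⁻¹, dominated by protein CH₃ with some DNA contribution, we should see bright prophase chromosomes, roughly twice the interphase chromatin signal after removing the water baseline. Interphase nuclei should look more even, with nucleoli standing out. At 2850 cm⁻¹, mainly lipid CH₂, both nuclei should be dark against the cytoplasm, with at most a faint chromosome pattern.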